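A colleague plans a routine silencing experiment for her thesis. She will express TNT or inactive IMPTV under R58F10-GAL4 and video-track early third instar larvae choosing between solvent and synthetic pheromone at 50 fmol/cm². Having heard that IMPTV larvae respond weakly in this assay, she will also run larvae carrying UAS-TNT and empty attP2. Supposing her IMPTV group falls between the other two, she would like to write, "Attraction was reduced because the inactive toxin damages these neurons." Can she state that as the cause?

No. She can state the pattern firmly: with this driver and dilute pheromone, IMPTV larvae are less attracted than non-expressing larvae and more attracted than TNT larvae. Damage from the inactive protein is just one candidate for why. Her IMPTV larvae also differ from her baseline in carrying the driver and the UAS-IMPTV insertion, and perhaps in background, and her three groups cannot separate those explanations.

The design is otherwise sound, and the non-expressing group is its most valuable part. With IMPTV as her only control, she would understate both normal attraction and the total deficit. I recommend these steps.

She should match backgrounds and track all genotypes in the same sessions at the planned dose. From the baseline mean B, the IMPTV mean I and the TNT mean T, she should calculate all three differences with confidence intervals.

She should present B as normal attraction and B − T as the total deficit. B − I is the reduction that occurs without synaptobrevin cleavage, a description that holds under any of the explanations. I − T estimates the additional effect of synaptic block to the extent that the toxin lines are alike in background and expression.

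To say more about the cause, she needs larvae with the driver alone and larvae with UAS-IMPTV alone, tested beside the others. A low score in either would implicate that line, and backcrossing or replacing it might help. A shortfall appearing only when both are present would point to IMPTV expression, though a behavioral score would still not demonstrate damaged neurons.

With the three groups now planned, and the result she supposes, she should write: "IMPTV larvae showed intermediate attraction, which could reflect the inactive protein, the driver, the insertion or genetic background. We therefore took normal attraction from non-expressing larvae."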